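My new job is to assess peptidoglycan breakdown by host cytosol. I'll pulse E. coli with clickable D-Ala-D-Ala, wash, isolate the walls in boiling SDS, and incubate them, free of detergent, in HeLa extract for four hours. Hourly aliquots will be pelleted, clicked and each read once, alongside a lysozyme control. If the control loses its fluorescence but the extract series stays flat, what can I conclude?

Photobleaching is the obvious worry in a fluorescence time course, but no aliquot is read twice.

What interests me more is that I'd be taking an unchanging level to mean that nothing is happening. Opposing processes can cancel. A mark of new histones can fail to rise at repaired yeast DNA, probably because it is stripped off as fast as it is delivered. Living intracellular Chlamydia likewise holds its wall signal steady, replacing lost label with probe retained after washing.

That requires working synthetic machinery, though, and my walls will have been boiled in detergent. Nothing remains to build probe into them, so losses cannot be made good.

A flat series would therefore mean that this extract releases little labelled material in four hours under these conditions. I'll run the incubation as planned and report the fraction remaining in the pellet.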